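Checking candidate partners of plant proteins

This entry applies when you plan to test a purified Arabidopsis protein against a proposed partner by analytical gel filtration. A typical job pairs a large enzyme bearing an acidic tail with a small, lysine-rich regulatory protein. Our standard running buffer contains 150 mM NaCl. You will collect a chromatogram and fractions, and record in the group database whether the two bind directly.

1. Compare standard buffer with 20 mM HEPES, 5 mM NaCl, pH 7.2, because salt can hide charge-driven binding. Adenovirus C5 hexon and human lactoferrin hold at 5 mM but largely separate at 10 mM. Whether plant pairs behave alike must be tested.
2. Dialyze both proteins into the low-salt buffer, since even small volumes of salty stock matter.
3. Mix with the smaller partner in twofold molar excess, and leave for five minutes on ice. Stop if they precipitate, as aggregation makes this method unsuitable.
4. Run the mixture and each protein alone in both buffers, so that shifts can be recognized.
5. Judge co-elution by SDS-PAGE. A missing peak may only mean that the basic partner stuck to the resin. Look for it in a high-salt wash, then re-equilibrate.
6. If both buffers give co-elution, keep the standard one. If neither does, test in solution before recording a negative.
7. If only 5 mM works, raise NaCl in small steps and work below the limit. Confirm without resin at low salt, then record binding with specificity and physiological relevance marked as unproven.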